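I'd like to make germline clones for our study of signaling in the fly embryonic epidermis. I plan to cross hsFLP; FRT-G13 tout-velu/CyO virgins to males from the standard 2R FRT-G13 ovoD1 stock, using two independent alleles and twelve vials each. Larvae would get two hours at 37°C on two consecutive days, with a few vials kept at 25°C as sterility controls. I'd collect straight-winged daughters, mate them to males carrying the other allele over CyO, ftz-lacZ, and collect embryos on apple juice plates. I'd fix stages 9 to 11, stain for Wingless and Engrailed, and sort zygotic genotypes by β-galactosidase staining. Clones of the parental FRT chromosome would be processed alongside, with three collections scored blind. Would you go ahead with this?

Your crosses should deliver the embryos you want. Tout-velu lies on 2R distal to FRT-G13, so recombination there can make the mutation homozygous while removing ovoD1. The fertile males from the standard stock carry the ovoD1 chromosome over CyO, making the straight-winged daughters tout-velu over ovoD1, with hsFLP supplied by their mothers. Germ cells that fail to recombine keep ovoD1 and arrest, so poor induction would cost you eggs without contaminating the collection. Any leakiness in that sterility should show in the unshocked vials.

The heat shocks will also make somatic clones, including some in follicle cells, which could reduce the mothers' health or egg quality. That seems a modest risk to yield with twelve vials per allele, and an unlikely source of a segment polarity pattern. A second mutation on the same arm would become homozygous in the germline too, but independent alleles guard against that, and crossing to the other allele avoids making it homozygous in the zygote. The parental FRT clones cover the shared background and heat treatment.

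Every egg should lack maternal tout-velu and then receive either the other allele or the marked balancer. The ftz-driven β-galactosidase is detectable at stages 9 to 11, so the two classes should separate cleanly, and paternal rescue will not be mistaken for a weak mutant phenotype. Unfertilised eggs would also lack β-galactosidase, but staging excludes them. Because Wingless and Engrailed maintain each other through Hedgehog, fading stripes would show that the loop has failed without identifying which signal failed first, a limit on interpretation that leaves the experiment sound.

Yes, I would go ahead as written. The failures I can reasonably foresee are either excluded by the genetics or exposed by controls you already have.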